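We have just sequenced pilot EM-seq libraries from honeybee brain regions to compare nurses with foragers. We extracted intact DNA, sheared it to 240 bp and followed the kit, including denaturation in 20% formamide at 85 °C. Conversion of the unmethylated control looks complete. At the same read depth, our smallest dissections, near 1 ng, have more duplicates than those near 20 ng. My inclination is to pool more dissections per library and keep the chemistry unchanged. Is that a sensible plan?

Duplicates arise when sequencing samples several PCR copies of one starting molecule. A smaller input supplies fewer distinct molecules, so repeats appear sooner at any given depth.

Denaturation can add to that shortage when inserts are several kilobases long. Heat probably breaks many such strands somewhere between the adapters, and changing to roughly 67% formamide at 80 °C then recovers more library. Your DNA was cut to 240 bp before it reached that step, so the loss of long strands does not explain your duplicates. Nor is that adjustment known to help short inserts.

Go ahead as you propose. Pool dissections within each brain region and behavioural group to reach similar inputs, while keeping several independent pools as biological replicates. Keep your present denaturation, and use the PCR cycle number that the kit recommends for the new input. Continue to include the unmethylated control. Remove duplicates before calling methylation, and check that nurses and foragers have comparable unique CpG coverage before testing for differences between them.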